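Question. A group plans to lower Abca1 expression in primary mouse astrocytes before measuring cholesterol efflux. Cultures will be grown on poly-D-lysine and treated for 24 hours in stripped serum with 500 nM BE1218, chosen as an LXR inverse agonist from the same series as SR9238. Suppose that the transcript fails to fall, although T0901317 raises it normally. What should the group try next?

Model answer. The compound was selected by its label and its relatives, with its direction in these cells assumed. Neighbouring members of a ligand series can activate or repress the same target, probably because they stabilise different receptor-coregulator complexes.

The natural next move, a higher dose or longer exposure, could therefore waste primary cultures while pushing expression upward. The group might then wrongly decide that Abca1 cannot be suppressed in astrocytes.

There is specific reason for suspicion. In astrocytoma cells, BE1218 appears to partially activate an ABCA1 reporter, while GSK2033 and SR9238 suppress it. Whether this holds for the endogenous mouse gene is unestablished.

The group should compare all three in its own astrocytes, over a series up to 1 µM, with vehicle, T0901317 and a viability assay. It should express each change in Abca1 mRNA from vehicle as a signed percentage of the maximal T0901317 increase. If BE1218 is a partial agonist here, it should plateau between zero and 100. SRC1 recruitment to LXRβ would support that reading. The efflux experiment should use whichever ligand gives a reproducibly negative value.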